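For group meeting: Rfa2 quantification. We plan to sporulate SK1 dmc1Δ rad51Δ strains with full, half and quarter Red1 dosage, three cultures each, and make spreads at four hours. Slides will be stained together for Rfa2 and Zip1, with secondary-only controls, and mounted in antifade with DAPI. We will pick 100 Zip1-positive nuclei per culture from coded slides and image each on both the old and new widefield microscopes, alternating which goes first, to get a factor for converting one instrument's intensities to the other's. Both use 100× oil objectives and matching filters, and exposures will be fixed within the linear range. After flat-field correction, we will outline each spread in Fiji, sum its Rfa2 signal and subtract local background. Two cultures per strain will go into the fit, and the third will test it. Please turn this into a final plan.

We are after a conversion between two instruments, and every nucleus serves as its own comparison, which removes most of the biological worries. Lower Red1 could reduce break formation and weaken Zip1 staining, so our Zip1-positive nuclei may be a different subset in each strain. That would matter if we were measuring the effect of dosage, but here both microscopes see the same subset. Uneven spreading and staining are likewise shared within each pair of images.

Could the signal be too bright? Without Dmc1 and Rad51, we expect RPA to accumulate on long resected tracts, and foci may merge. We are summing intensity within the linear range, though, so we never need to resolve them. At the dim end, camera offsets could distort the ratio, but local background subtraction removes those, and the secondary-only slides show where nonspecific signal begins. Flat-fielding handles uneven illumination, while differences in pixel size and gain should fold into the factor as long as we outline the whole spread.

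Bleaching is the most plausible bias, since the second image of a nucleus will tend to be dimmer. Alternating the order cancels this if the microscopes bleach similarly, and with antifade and one acquisition on each, any remainder is probably small. Lamp drift or a brightness-dependent ratio could also undermine a single factor, but a serious problem should appear as scatter or curvature across 600 fitted pairs, or as poor predictions for the 300 held out. Because we hold out whole cultures, that test is a fair one.

We will go ahead as written: stain all nine cultures together, image 100 coded nuclei from each on both microscopes in alternating order, fit on two cultures per strain and test on the third. The resulting factor will apply to this Rfa2 channel at these settings.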